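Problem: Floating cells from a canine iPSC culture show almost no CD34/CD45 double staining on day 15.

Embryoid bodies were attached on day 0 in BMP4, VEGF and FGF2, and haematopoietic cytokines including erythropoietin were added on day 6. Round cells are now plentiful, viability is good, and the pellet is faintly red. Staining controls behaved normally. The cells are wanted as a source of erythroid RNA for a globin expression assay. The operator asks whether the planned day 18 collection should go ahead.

Assessment: Continue as planned, because this staining pattern is expected at this age.

It would signal a missed harvest if you needed CD34+CD45+ progenitors. In dog cultures of this kind, those cells are most evident on days 6–7 and can disappear by day 9. Anyone who waits for abundant floating cells may lose them, so progenitor work calls for collection around day 7, with daily checks on either side.

Your assay needs erythroid cells, however. Round cells keep accumulating until about day 18 and become overwhelmingly erythroid, so the usual practice of letting them build up suits your purpose. An early harvest would give you less of the material you want.

Action:

1. Keep feeding with the erythropoietin-containing medium. At each change, spin down the spent medium gently and return the floating cells to their well.
2. On day 18, collect the supernatant, rinse the well gently and pool the two. Leave the adherent layer behind, since it would add RNA from other cell types.
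3. Count the viable cells. Multiply their concentration by the suspension volume to obtain the total, and pool replicate wells if your extraction kit requires more.
4. Stain a cytospin from a small aliquot to confirm erythroid morphology and haemoglobin content. No CD34/CD45 sort is needed.
5. Wash and lyse the remaining cells, extract the RNA and treat it with DNase.
6. Measure globin transcripts with assays validated for dog, including reference genes and a control without reverse transcriptase.

Interpretation: Embryonic and fetal-type globin expression would fit the predominantly primitive haematopoiesis that these cultures appear to undergo. Do not assume that the cells represent adult red cell production. The expected course comes from one protocol and apparently one line, so let the cytospin confirm what your own wells contain.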